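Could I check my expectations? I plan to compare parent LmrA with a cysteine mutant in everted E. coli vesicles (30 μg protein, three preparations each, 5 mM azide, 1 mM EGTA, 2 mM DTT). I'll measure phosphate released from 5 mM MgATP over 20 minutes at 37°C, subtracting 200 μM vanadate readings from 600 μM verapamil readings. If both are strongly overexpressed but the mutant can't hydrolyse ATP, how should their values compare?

The parent should give a clear positive value, and the mutant should sit near zero, at about the level you would expect from vesicles without LmrA.

My first thought is whether E. coli's own ATPases could make a dead mutant look active, since these are crude membranes. The big contributor would be F1Fo, but 5 mM azide suppresses most of its hydrolysis. What remains is essentially insensitive to vanadate, so it appears in both readings and subtracts out. To survive your subtraction, a host activity would have to respond to vanadate or verapamil. There are some candidates, such as P-type pumps and native ABC transporters, but they are scarce beside strongly overexpressed LmrA and should leave only a small residual in both preparations.

That leaves LmrA itself. The parent turns over ATP with verapamil and is largely trapped by vanadate, so your difference captures its basal plus drug-stimulated activity. The mutant contributes no phosphate in either tube, so its two readings should nearly match across your three preparations.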